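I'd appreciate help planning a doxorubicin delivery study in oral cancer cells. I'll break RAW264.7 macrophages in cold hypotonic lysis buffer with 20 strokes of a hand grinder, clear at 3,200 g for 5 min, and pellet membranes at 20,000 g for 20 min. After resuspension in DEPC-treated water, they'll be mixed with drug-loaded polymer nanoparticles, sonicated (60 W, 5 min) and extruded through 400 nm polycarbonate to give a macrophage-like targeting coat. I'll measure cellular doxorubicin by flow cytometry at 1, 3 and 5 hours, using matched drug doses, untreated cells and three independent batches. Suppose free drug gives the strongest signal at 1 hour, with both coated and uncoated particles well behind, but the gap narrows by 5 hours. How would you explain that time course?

That time course most likely reflects two routes into the cell. Free doxorubicin crosses the plasma membrane directly and builds up substantially within an hour. Particles must reach the surface, bind and be endocytosed, which takes hours, so they catch up as free-drug accumulation slows. Doxorubicin fluorescence is also often quenched when packed in a particle, so gradual release can add to the later rise.

Could sonication and extrusion have damaged the coat's targeting proteins and caused the lag? Some loss is possible, but the uncoated particles lag too, and they had no proteins to lose. Even a perfectly preserved coat would enter by endocytosis and be expected to trail free drug at 1 hour, so the explanation holds either way.

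I would describe the result as rapid diffusion of free drug versus slower particle uptake and release, reporting the signal as cell-associated fluorescence. Any benefit from the coat will show in the comparison of coated with uncoated particles at each time point across your three batches.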